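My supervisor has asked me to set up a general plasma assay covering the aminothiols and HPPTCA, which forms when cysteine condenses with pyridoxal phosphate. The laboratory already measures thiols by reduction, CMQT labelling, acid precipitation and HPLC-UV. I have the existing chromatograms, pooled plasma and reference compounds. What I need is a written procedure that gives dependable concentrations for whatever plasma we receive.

The peaks in these chromatograms arise at two different stages. Free thiols take the label within minutes at neutral pH. HPPTCA takes it from the leftover CMQT only after acidification, presumably as its ring opens. Its peak builds for around five hours at room temperature, then stays level for two days or more, with little change in cysteine. If I treated precipitation as the finish, I would be measuring a reaction that had barely begun.

My procedure will therefore be the same for unknowns and standards:

1. I reduce 50 µL of plasma for 15 minutes with 5 µL of 0.25 M tris(2-carboxyethyl)phosphine and 50 µL of 0.2 M phosphate, pH 7.4.
2. I label for five minutes using 10 µL of 0.1 M CMQT.
3. I acidify with 10 µL of 3 M perchloric acid and incubate for five hours at room temperature, with no ice, neutralization or cleanup.
4. I clear the mixture at 12,000 × g for ten minutes at 4 °C.
5. I elute from C18 with 11–40% acetonitrile over eight minutes against 0.1 M trichloroacetic acid, pH 1.7, recording heights at 355 nm.

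Standards will be pooled plasma plus 1–100 µM HPPTCA, with the endogenous signal deducted. Their stock can spend four hours at most in the dark at 4 °C. Percentage recovery is 100 × (spiked result − unspiked result) / added concentration.

The mechanism is inferred and the timing comes from a single group, so I will map the plateau myself through hourly injections and a next-day repeat. Changing temperature, acidity or reagent excess means mapping it again. For identity, cysteine, cystine and pyridoxal phosphate should each give nothing at HPPTCA's early retention time, and pretreating plasma ultrafiltrate with sodium hydroxide should abolish the peak while increasing cysteine.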